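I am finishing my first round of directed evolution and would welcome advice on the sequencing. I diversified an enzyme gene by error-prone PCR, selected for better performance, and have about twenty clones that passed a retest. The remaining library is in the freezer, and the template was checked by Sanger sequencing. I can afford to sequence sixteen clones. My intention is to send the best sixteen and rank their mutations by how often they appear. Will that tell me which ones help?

A mutation can be present in most of a library before any selection takes place. Sanger sequencing can miss template variants below roughly 15–20%, and a bottleneck in amplification or cloning can make one of these, or an early PCR error, dominant. Its descendants collect different additional changes, so your ranking could put a neutral passenger first. How often this happens is not well established, so check your own library.

1. Spend four of your sixteen slots on unselected clones. This matters most. Plate the library saved from before selection, select only for the plasmid, and pick at random. Another template read cannot replace these, though existing deep sequencing of the starting library can.

2. Use the other twelve for retested winners. Record all changes and count identical clones once. Include silent changes, because one that always travels with a substitution suggests a common ancestor.

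3. Mark anything seen in both sets as probable background. Estimate its starting frequency, f, from the unselected clones. A neutral mutation appears in all k winners with probability f^k, which is about 28% for f = 0.9 and twelve winners.

4. Sequence more unselected clones before claiming enrichment. The chance of seeing a variant among n clones is 1 − (1 − f)^n. With four, that is 94% for a variant in half the library but only 59% for one in a fifth of it.

5. Rank what remains, favoring different substitutions that fall in one region or make a similar chemical change. Recurrence deserves more trust if it spans libraries made independently from separate template clones.

6. Put each candidate, and any shared substitution, individually into a clonally purified, sequence-verified parent. Assay them beside that parent in fresh cells. If a candidate fails alone, try it together with the shared change, since background can still affect function.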